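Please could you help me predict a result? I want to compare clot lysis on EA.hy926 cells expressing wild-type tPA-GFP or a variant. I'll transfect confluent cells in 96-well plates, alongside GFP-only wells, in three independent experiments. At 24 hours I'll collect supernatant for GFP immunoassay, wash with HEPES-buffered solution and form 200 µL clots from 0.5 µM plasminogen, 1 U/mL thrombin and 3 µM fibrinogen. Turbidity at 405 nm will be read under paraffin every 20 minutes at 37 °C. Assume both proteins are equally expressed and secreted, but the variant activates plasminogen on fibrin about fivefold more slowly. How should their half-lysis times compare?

Let's start with what turbidity lysis assays were built around: plasma or purified fibrin with a known dose of soluble tPA mixed throughout. That assumes the activator is present from the start and has no other source. Here we wash away the accumulated medium and supply tPA from a living layer beneath the clot. Do we still have enough? Endothelial cells retain some secreted tPA on their surface and keep secreting, so we should, although lysis will proceed from the bottom upwards.

Next we have the cells' own contribution. EA.hy926 cells make tPA, and if that supplied most of the activity, both constructs would resemble the GFP-only wells. But they also make abundant PAI-1, which keeps their basal activity low, and overexpression should lift the transfected cells well above it. The wash removes accumulated PAI-1, while new inhibitor should affect both constructs similarly. Suppose background were a tenth of the wild-type contribution. We would be comparing 1.1 with 0.3, still nearly fourfold. The GFP-only wells measure this background directly, so we won't misattribute it.

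Now, how does activation rate translate into time? We have added no antiplasmin, so plasmin accumulates. With constant activator, cumulative digestion grows roughly with time squared, and fivefold slower activation lengthens lysis by the square root of five, about 2.2-fold. If tPA accumulates steadily too, we get nearer the cube root, about 1.7-fold. Background and transport through the clot could narrow the gap somewhat.

So we should expect wild-type tPA-GFP to reach half-lysis first, with the variant taking roughly twice as long and the GFP-only wells slowest or failing to reach it. Twenty-minute readings should resolve that over a lysis lasting hours. The factor is a rough estimate, and a delay well short of fivefold is fully consistent with a fivefold catalytic defect.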